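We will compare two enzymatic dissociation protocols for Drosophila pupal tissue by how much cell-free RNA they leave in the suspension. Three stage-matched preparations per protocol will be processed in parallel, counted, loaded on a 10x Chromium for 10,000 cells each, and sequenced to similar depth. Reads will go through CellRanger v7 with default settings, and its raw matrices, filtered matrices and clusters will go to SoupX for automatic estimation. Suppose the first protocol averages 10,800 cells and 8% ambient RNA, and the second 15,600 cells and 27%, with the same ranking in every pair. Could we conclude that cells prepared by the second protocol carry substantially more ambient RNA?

A rise from 8% to 27% is large, and parallel processing, matched stages and a consistent ranking argue against ordinary preparation noise. However, you loaded for 10,000 cells, and the second protocol returned 56% more than that, against 8% more for the first. Those additional 4,800 barcodes need explaining.

You might have undercounted and loaded about 1.4 times as much material. Scaling the free RNA accordingly would only take 8% to about 11%. The accompanying drop in reads per cell should have little effect on a contamination fraction.

Alternatively, CellRanger may be calling empty droplets or debris as cells, which is plausible in pupal tissue full of histolysing material. If real cells still carried 8% ambient RNA, each empty droplet would hold roughly 8% of a cell's counts, and adding 4,800 would again raise the pooled fraction to only about 11%. That favours some real difference between the protocols.

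But SoupX does not simply pool molecules. It chooses marker genes from the supplied clusters, estimates contamination in clusters that should not express them, and takes the best-supported overall value. Suspect barcodes making up a third of your calls could form several clusters and influence that value far beyond their share of RNA. Fragments containing a little RNA of their own would look like heavily contaminated cells, even if the intact cells were clean. A protocol that generates such debris would do so in every replicate.

The second protocol may well be dirtier, but there is a real risk that 27% partly describes miscalled barcodes, so I would not draw the conclusion yet. Re-call cells in all six existing datasets using barcode-rank plots and coherent cell-type markers, then recluster and rerun SoupX on the cell types shared by both protocols. If most of the gap persists, your claim is supported.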